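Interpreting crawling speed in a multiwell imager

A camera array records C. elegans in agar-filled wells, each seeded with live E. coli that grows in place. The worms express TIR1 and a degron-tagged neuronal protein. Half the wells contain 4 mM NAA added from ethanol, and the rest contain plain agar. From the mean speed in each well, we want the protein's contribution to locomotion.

Speed responds to everything that differs between wells. Approximately:

Observed change = depletion effect + food effect + solvent effect + other compound effects.

Matching ethanol cancels the solvent term. The food term can survive, because at 4 mM ethanol-dissolved NAA, like IAA, supports poorer lawns than its water-dissolved potassium salt, K-NAA. Using the salt should shrink that term, although evidence is limited, so inspect equally seeded wells.

Untagged worms estimate effects unrelated to depletion. Even then, K-NAA and IAA can yield different phenotypes, with neither consistently superior. Therefore track pilot wells on both, with both controls, before interpreting unchanged speed.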